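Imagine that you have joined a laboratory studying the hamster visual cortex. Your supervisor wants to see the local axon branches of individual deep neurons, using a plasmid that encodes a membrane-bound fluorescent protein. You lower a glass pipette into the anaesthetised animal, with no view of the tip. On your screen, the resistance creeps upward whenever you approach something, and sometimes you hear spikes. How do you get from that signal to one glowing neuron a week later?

The usual approach is to fill the pipette with saline, since the tip stays outside the cell and saline works in tadpoles. The flaw is that, in mouse brain, saline or artificial cerebrospinal fluid can leave you with nothing labelled, even though the contacts look excellent. Sodium entering the permeabilised cell might be responsible, but that is only a hypothesis.

So your biggest decision comes before surgery. Prepare internal solution from 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add 50–300 ng/µl plasmid and a fluorescent dye to show clogs, and filter it.

Now take a 4–12 MΩ pipette in at about 150 mbar. At search depth, drop to 15 mbar and advance 2 µm each second. When consecutive steps bring resistance 8–10% above baseline, stop. You do not need to push harder. Release the pressure, but do not apply suction. A further rise is encouraging, whereas a sharp fall means you should clear the tip and search again.

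Have you found a neuron? Record for a minute or two. If you hear nothing, try single pulses of 10–200 nA lasting 2–5 ms. Many silent contacts will now fire, and you leave those that never do.

Then electroporate, starting near −12 V, with 0.5–2 ms pulses at 50 Hz for about a second. Log the position and depth, keep sites at least 200 µm apart, and perfuse after 4–7 days.

Remember that this guidance comes from one laboratory's experience in mouse cortex, and hamsters may differ. Plan provisionally on about two cells from twelve penetrations, and match cells to your log in two or three brains before continuing. If you see clusters, lower the voltage. If you see nothing, check your solution and plasmid first.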